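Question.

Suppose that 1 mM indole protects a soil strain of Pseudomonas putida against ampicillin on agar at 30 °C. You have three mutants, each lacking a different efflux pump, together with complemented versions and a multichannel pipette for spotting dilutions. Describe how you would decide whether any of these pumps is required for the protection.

Model answer.

Several different strains must be compared, but a working dose is known for only one. Borrowing one candidate's best condition underrates any candidate whose optimum lies elsewhere. New RNA-making enzymes, for example, can look weak in the standard enzyme's alkaline buffer because they prefer mild acid.

Here 1 mM would be the borrowed condition, and a dispensable pump could be declared necessary. Efflux mutants of P. aeruginosa can need less indole than their parent, which justifies suspecting a shift in P. putida, although its direction must be measured.

Because a mutation may relocate protection without abolishing it, I would titrate both compounds for every strain. After finding ampicillin doses that inhibit the strains similarly, I would test 0, 0.1, 0.25, 0.5 and 1 mM indole in separate containers, dividing each count by its matching antibiotic-free count. Unprotected mutants would also get 0.05 mM, 2 mM if tolerated, and neighbouring ampicillin doses. Only a flat curve, corrected by complementation, would support a requirement within that range.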